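Removing a purification tag can cost protein and change what you see on mica

In liquid AFM on mica, the carboxysome shell protein CcmK1 forms mosaics of dished patches when it carries a cationic C-terminal tag. With the tag cleaved, it fails to assemble under the same conditions. Magnesium and roughly eightfold more protein restore assembly, but the sheets are flat. Routinely removing the tag therefore costs protein and can change the shape you report.

The tag helps anchor the protein to negatively charged mica. It may also leave a naturally curved sheet free to bend, whereas direct adhesion would flatten it. That explanation isn't established, because tag, magnesium and load change together, and the tag might instead help bend a naturally flat sheet.

To obtain sheets with little protein, keep a C-terminal histidine or short lysine tag. Deposit 50–100 ng in 2 μL of 10 mM phosphate or MES with 300 mM NaCl and no magnesium. Extended mosaics require phosphates or sulfonates. Start at pH 6.5, since histidine-tagged protein deposits better below pH 7, and allow 15–30 minutes for adsorption.

Image without glutaraldehyde, which reduces coverage. Take cross-sections from single scans, because patches change between scans. Expect dishes about 30 nm wide with rims 1–2 nm high, without resolved hexamers. Do not use layer height alone as a test of tethering, since flat tagged sheets can stand as low as untagged ones.

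Before interpreting shape, image tagged and cleaved protein in the same phosphate or MES buffer, at 60 and 500 ng, with and without 5 mM magnesium chloride. If both assemble under matched conditions and only tagged protein curves, the tag affects shape, so report both. If magnesium or load flattens tagged protein, report shape as condition-dependent, even if the forms then match. If both assemble and shape never varies, use either. This check cannot tell you why shapes differ or which is native.

The contrast is known for Synechocystis CcmK1 and isn't established for other proteins. A tag alone does not produce mosaics. Tagged CcmK2 and several tagged CcmK1 mutants form essentially flat sheets, although tagged CcmK2 curves when engineered to resemble CcmK1. Placement also matters. An N-terminal tag makes CcmK1 insoluble, while C-terminally tagged CcmK4 is proteolyzed and fails to assemble. Move or omit a tag that causes such problems.

Cleaving the tag is right for measuring oligomeric state in solution, or when the untagged layer on mica is itself your subject. Otherwise, if untagged protein assembles poorly on mica, keep the tag. If your conclusion depends on native curvature, packing or growth, first examine untagged assemblies away from mica, for example by cryo-EM.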